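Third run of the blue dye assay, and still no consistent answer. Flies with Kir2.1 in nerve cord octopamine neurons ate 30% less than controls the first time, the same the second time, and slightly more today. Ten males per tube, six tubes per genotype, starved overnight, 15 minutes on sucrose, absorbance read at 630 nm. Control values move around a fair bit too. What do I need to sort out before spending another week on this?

Sort out the control variability first. So far you have no evidence of an effect, and six tubes per genotype could easily miss a modest one.

Hunger is the likeliest variable. Fix the starvation duration, use 1% agar for water, and test at the same time of day. Match age and rearing density, allow two days after CO2, and interleave genotypes, including both parental controls.

Next is a ceiling effect, since starved flies can fill up within minutes. Try 50 to 100 mM sucrose or a shorter fast, and freeze flies immediately afterwards.

The readout can also drift. Spin homogenates hard, avoid debris, subtract a blank from flies fed undyed sucrose, and run a dye standard curve each day.

Before repeating, test controls alone on two days, after 12 and 18 hours of starvation, reading duplicate aliquots. Disagreeing duplicates point to the measurement, while differences between tubes or days point mainly to the flies or handling. Use that variation to set your sample size, and analyse with day as a block and tube as the replicate.

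Meanwhile, confirm Kir2.1 expression in the cord. If controls settle and there is still no difference, accept that for this assay. Try adult-only silencing with Gal80ts if you suspect developmental compensation, or flyPAD if you expect altered sipping.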